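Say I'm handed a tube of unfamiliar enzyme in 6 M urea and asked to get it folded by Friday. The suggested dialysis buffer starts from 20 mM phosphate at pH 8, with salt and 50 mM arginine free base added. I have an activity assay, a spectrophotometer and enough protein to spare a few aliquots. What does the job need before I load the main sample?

Most people would mix everything and titrate to pH 8. But the arginine will take this buffer to about 10–10.5, and with one chitinase, undoing that rise removes the protection against aggregation. I don't know whether my enzyme shares that behaviour. I'll set the phosphate first, add arginine, and return only half to pH 8. Then I'll refold an aliquot in each and compare cloudiness and total activity at one assay pH. If both fail, I'll dilute the protein. Otherwise, the batch goes into pH 8 unless untitrated buffer gives more activity.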